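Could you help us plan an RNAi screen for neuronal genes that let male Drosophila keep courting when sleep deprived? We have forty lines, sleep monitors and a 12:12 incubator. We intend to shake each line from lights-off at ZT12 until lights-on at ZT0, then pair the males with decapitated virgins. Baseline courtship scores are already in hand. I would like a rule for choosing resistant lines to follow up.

You can only detect resistance under a schedule that impairs ordinary males. After ZT12-ZT0 shaking, even those usually court at nearly normal levels, so most of your lines could look resistant.

1. Establish the deficit first. In your background strain, cross two durations with two end times. Expect little change from ZT12-ZT0, a reduction from ZT16-ZT4, and severe impairment from either 16-hour window, ZT8-ZT0 or ZT12-ZT4. Include undisturbed males at both times. This pilot matters because the pattern has not been established across strains or chambers. A later window also means a later test, so you cannot credit either alone.

2. If the pilot agrees, screen with ZT12-ZT4, shaking intermittently for about 15 seconds per minute. Wait about 30 minutes, then film courtship for 10 minutes. Start with roughly 24 males per group.

3. Add a control for mechanical stress. Total shaking is window length times the fraction spent shaking, here 16 × 15/60 = 4 hours. Deliver that over ZT20-ZT4 at 30 seconds per minute. Background males should court much more after this shorter treatment, implicating prolonged wakefulness in the deficit. Shaking controls a day earlier is a weaker check because they can recover overnight.

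4. Monitor sleep in parallel males, using the same clock hours before deprivation as their baseline. Look for rebound after the long window and little or none after the short one. Calibrate your shaker using both sleep lost and rebound, since loss alone does not show high sleep need.

5. Record walking. Males deprived for 16 hours should be slower but still mobile.

Follow up lines that demonstrably lose sleep yet stay near their own undisturbed courtship level, in runs where background males decline sharply and the shorter treatment largely spares them. Describe each hit as resistant under that particular schedule.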